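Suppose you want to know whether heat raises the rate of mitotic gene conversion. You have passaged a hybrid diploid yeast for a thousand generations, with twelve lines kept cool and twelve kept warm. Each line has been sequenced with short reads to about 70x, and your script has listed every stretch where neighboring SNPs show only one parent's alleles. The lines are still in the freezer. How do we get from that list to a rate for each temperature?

Neighboring SNPs share reads, so in a diploid they can be miscalled homozygous together, even with deep, uniquely mapped, realigned data. Real conversions are rare enough that these errors could distort both rates. Before dividing by generations, therefore, keep only tracts with at least ten SNPs. Shorter ones, especially pairs and triplets, need independent confirmation. Ten is a starting value from limited evidence, so sporulate several lines and sequence all four spores of a tetrad from each. Real tracts segregate 4:0, while false ones usually give 2:2. Put your cutoff where contradictions cease, and use it at both temperatures.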